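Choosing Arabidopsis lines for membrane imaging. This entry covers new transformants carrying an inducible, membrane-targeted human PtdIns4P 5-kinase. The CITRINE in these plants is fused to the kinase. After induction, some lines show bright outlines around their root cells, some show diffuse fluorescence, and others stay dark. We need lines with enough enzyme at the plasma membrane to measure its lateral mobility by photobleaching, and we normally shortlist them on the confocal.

Shortlist these lines by membrane fluorescence as usual. Such a screen fails when the fluorescence comes from a separate PH(PLC) lipid sensor, which can remain cytosolic even when PtdIns(4,5)P2 rises massively. Selecting for lipid accumulation then requires direct lipid measurement. Here the tag is on the enzyme, and the enzyme's location is what we need to know, so no sensor stands between the image and the answer.

1. Grow each line beside untransformed seedlings for about six days. The untransformed roots show how much signal is autofluorescence.
2. Transfer half of each line to inducer and half to solvent alone. The solvent group reveals leaky expression.
3. Begin imaging after a few hours, and use the shortest induction that gives a clear signal. Root defects can develop within 12 hours and complicate mobility measurements.
4. Stain briefly with FM4-64 and image promptly. The dye marks the plasma membrane at first but later enters the cell.
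5. Record the same root zone with fixed, nonsaturating settings. This makes brightness comparable between lines.
6. Subtract background and divide CITRINE intensity at the dye-marked membrane by that in the adjacent cytosol. Use cells with plenty of cytoplasm, because a large vacuole can press cytosol into a misleading rim.
7. Average the cells within each root, and compare several roots per line. This prevents one unusually bright seedling from deciding the choice.
8. Keep lines with even membrane labeling, healthy cells, and little signal without inducer. Drop dark or wholly diffuse lines, since they offer no membrane pool to bleach.
9. Confirm the pattern in the next generation and check for a full-length fusion by immunoblot. Transgenes can become silenced, and cleaved tag adds cytosolic background.

Record the retained lines as having membrane-localized kinase, together with the induction time used, and proceed to photobleaching.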